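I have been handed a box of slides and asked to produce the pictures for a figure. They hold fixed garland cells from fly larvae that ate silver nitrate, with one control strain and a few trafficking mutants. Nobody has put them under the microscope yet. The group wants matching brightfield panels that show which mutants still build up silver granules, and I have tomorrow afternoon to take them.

If I simply snap away, my controls could look almost as bare as the mutants, because undeveloped silver granules may be only yellowish. So I actually want UV on these slides, as it browns the granules irreversibly. I'll find each cluster with transmitted light, run the mercury lamp through the DAPI cube for a timed 10 seconds or so, and photograph in brightfield afterwards. That duration isn't a proven optimum, so I'll first see whether a spare control darkens further with more. Seemingly empty clusters get exactly the same dose, or I'd be creating differences myself.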